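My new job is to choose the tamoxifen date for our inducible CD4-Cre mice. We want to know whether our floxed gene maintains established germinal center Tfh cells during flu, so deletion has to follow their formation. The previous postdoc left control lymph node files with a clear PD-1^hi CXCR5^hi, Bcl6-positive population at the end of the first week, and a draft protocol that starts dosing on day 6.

Everything hangs on whether those cells are already established GC-Tfh, and they probably are not. That gate fills before germinal centers (GCs) appear, while its Bcl6 still matches intermediate PD-1+ CXCR5+ cells. The much higher, B cell-dependent level comes later. If I delete on day 6, I could block maturation and mistake that for failed maintenance.

I will first sample undeleted controls on days 6, 10, 12 and 14. Each harvest needs GC B cell counts and imaging for GL7+ IgD-negative patches. Using identical gates on antigen-specific CD44^hi CD4+ cells, I will record Bcl6 mean fluorescence, as positivity alone cannot distinguish the stages. Then I will subtract the naive value from both the high and intermediate values and divide the first by the second, saving the raw numbers too.

Dosing starts once GCs are present and that ratio has moved from around 1 to well above it, probably near day 14. Time-matched controls will cover any natural decline as GCs wane. Not every lab finds this pattern, so I must see it here before fixing the date.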